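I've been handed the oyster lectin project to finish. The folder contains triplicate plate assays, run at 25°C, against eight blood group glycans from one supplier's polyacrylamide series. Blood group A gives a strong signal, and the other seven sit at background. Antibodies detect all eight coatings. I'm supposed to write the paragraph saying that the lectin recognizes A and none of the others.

All seven negatives come from the same carrier. A glycan that fails on polyacrylamide can still bind on albumin, and the antibody staining doesn't tell me whether this lectin can reach it. There is little evidence on how often that happens, so I'll have to look.

I'll order all eight on human serum albumin too, noting structures, spacers and loadings. Both sets go down side by side at about 10 µg/ml, with bare carriers. After checking the coating, I'll titrate at 25°C and at 4°C, in case I'm losing weak binding. Each signal gets its own carrier blank subtracted, and comparisons stay within a carrier.

I also want typed secretor and nonsecretor saliva. Binding to a group O sample would make me doubt "A only." Hits need blocking by soluble conjugate, starting near 400 µg/ml, beside a non-binding control.

I'll write "no detectable binding" only where both carriers fail at both temperatures, controls work and saliva raises no contradiction. Split results get shown separately as presentation-dependent. For today, those seven are unresolved.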